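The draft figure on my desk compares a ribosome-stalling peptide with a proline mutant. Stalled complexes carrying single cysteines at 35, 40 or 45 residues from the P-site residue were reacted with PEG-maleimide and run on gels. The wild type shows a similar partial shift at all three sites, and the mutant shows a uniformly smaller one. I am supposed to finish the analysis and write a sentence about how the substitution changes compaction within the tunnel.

Both profiles are flat from 35 to 45, which suggests that neither scan has entered the protected part of the tunnel. I am probably looking at two exposed plateaus. Their heights vary by construct and do not measure compaction, so calling the mutant more compact could reverse the truth. Structure outside the ribosome might shield the cysteines, but that explanation is untested.

The sentence has to wait for the following work.

1. I will add cysteines at 30, 25 and 20 in each background, continuing inward if labelling has not bottomed out. These are the sites most likely to separate the chains.

2. I will treat isolated complexes for all six positions side by side, using 1 mM of 5 kDa PEG-maleimide on ice for two hours. After quenching and precipitating peptidyl-tRNA, I will subtract gel background and take the shifted band over the sum of both bands.

3. I will scale wild-type values to the wild-type plateau and mutant values to the mutant plateau, then find the pair of positions that brackets one half. If the mutant remains near its plateau farther inward, it has fewer residues protected and is more extended, however faint its shifted bands are.

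4. I will anchor these intervals to known compact and extended chains. A chain ending just before the motif is complete, held on mRNA lacking a stop codon, can serve as the extended reference, provided the full motif keeps its boundary when held likewise. Geometry is only a rough check, with a 100 Å tunnel holding about 28 extended residues.

5. I will release the chains with RNase to confirm that protected cysteines can react, without expecting complete labelling.

My sentence will then state the two boundary intervals. It cannot claim a particular helix, and any claim about arrest needs its own assay.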